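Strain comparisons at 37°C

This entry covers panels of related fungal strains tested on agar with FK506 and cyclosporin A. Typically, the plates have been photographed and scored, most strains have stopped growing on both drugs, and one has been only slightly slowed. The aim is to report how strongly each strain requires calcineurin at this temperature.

1. Delete the calcineurin catalytic subunit in every background, above all the weak responder, and expect more damage there than the drugs caused. Despite having separate binding proteins, both drugs can leave enzyme active in one strain at doses that stop its relatives.

2. Keep two independent mutants per background to guard against unrelated mutations. Complement at the native locus if possible, because a copy inserted elsewhere may restore only some traits.

3. Spot parents and mutants in fivefold dilutions on vehicle, 1 µg/mL FK506 and 100 µg/mL cyclosporin A. Incubate sets for 48 hours at 24°C and 37°C, so that general sickness can be separated from heat sensitivity.

4. Score dependence from the untreated mutant and untreated parent, since this comparison needs no drug to work. A difference of n spots is about 5^n-fold. Allow for any deficit at 24°C.

5. Set the untreated mutant beside the treated parent. A sicker mutant suggests that inhibition was partial. If treatment harms the mutant further, suspect another target, especially for FK506.

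6. Compare mutants between backgrounds, because a strain can be both poorly inhibited and somewhat less dependent.

7. Shift the warm plates to 24°C for 48 more hours. Arrested cells resume growth, whereas dead cells do not.

8. Run triplicate shaken liquid cultures at both temperatures for up to 96 hours before reporting any ranking. Residual growth on agar can hide dependence a second time, as the best-growing mutant on plates may do as badly as the rest in liquid.

9. State the limits. The evidence for this gap is qualitative and narrow, so apply no correction factor and test other tolerant isolates individually. Poor uptake, efflux and scarce partner protein are unproven explanations. Drugs can match deletion well in sensitive strains, and can overstate dependence when off-target toxicity dominates.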